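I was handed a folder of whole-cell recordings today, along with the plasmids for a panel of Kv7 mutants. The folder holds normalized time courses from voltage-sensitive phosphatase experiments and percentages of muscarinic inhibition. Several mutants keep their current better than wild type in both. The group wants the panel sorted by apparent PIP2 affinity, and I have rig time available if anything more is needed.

My first thought is to sort by decay, but that assumes the channels keep pace with membrane PIP2, or that the mutations mainly alter unbinding. If lipid both arrives and leaves slowly, a mutant could survive both challenges despite needing more PIP2. I need the direction from absolute current and its rescue.

First, I will express every construct with and without PIP5K to raise PIP2, keeping channel DNA and subunit proportions identical.

Second, I will measure current density where voltage activation saturates, around +40 mV. Normalized traces conceal a deficit, and activation midpoints may shift equally in mutant and wild type, so neither will serve.

Third, I will compute F, the mean density with PIP5K over the mean without. A higher F points to lower apparent affinity. I will compare only like subunit compositions, bootstrap the differences and accept ties.

Fourth, I will check surface expression and whether rescue is complete. A small current that climbs to the wild-type level is my strongest sign of a greater PIP2 requirement. Partial rescues get their own list, since very weak binding and faulty conduction, coupling or trafficking could all explain them. I will include a pore mutant as a control.

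Fifth, in separate phosphatase-expressing cells, I will apply −20 mV for 2 seconds, +100 mV for 10 seconds and −20 mV for at least 30 seconds. Decay and recovery can be sigmoidal, so I will take half-times.

Finally, I will put the readouts together. High F with fast decay supports weaker apparent affinity. Low F, healthy basal current and slow decay support stronger affinity. High F with slow decay and slow recovery suggests a greater requirement plus altered kinetics. I will not turn those rates into a dissociation constant, which could still point backward.

The known discordance involves just one residue, slow exchange is a hypothesis, and rescue cannot distinguish binding from gating. Rankings that matter will get diC8-PIP2 curves in excised patches.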